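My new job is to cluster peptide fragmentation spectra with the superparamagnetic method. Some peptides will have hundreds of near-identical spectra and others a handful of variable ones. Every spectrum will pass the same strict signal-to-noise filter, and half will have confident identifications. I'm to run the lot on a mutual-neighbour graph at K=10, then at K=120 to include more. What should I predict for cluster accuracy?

My first thought is that the larger K will sweep in noise, but the filter removes noisy spectra before either run.

I'm less comfortable about recomputing solved cases under a rule chosen for unsolved ones. More connections reach the solved cases as well, and can make their grouping worse, probably by bridging groups that belong apart. Abundant peptides with similar fragments might start sharing clusters. I'd see accuracy fall and be tempted to discard the rare peptides, which could be blameless.

So I tentatively predict more coverage and lower accuracy. I'm borrowing from protein sequence clustering, where the previously clustered sequences can account for most new errors at high K and the recruits are mostly right. Spectra may behave differently. I'll use the identifications to tally errors in three sets: clustered both times, newly clustered and dropped. If the first set deteriorates, I'll step through K=2, 6, 20, 64 and 120. Each time I'll fix the clusters that melt without breaking into subclusters, keep the spectrum nearest to all its fellows as a stand-in, and cluster the stand-ins with the spectra still unassigned.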